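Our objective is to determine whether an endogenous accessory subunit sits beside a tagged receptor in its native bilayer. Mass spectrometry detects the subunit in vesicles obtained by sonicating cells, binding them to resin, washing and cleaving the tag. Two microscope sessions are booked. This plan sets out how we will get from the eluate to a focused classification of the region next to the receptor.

A small subunit could be missed simply because the images are too noisy to align. Freezing the eluate directly invites that outcome, probably because free proteins, protease and membrane fragments add background. Neither long washes nor a spin filter reliably removes them.

The essential preparation step will therefore be gel filtration. We will concentrate the eluate to 0.5 ml, centrifuge for 2 minutes at 10,000g, and run it on Superose 6 Increase 10/300 at 4 °C in elution buffer. We will keep the void peak, usually at 8.5–9 ml, and freeze it as soon as it is concentrated to about 30 µl. Exclusion from the beads is what separates the vesicles from smaller material.

The first session will compare this pool with pre-column material for contrast, spread and class-average detail, matching vesicle concentration and ice thickness, since the gain is not proven for receptors generally.

The second session will provide data for receptor refinement and focused classification. We will interpret neighbouring density, or its absence, only if the receptor itself is well resolved.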